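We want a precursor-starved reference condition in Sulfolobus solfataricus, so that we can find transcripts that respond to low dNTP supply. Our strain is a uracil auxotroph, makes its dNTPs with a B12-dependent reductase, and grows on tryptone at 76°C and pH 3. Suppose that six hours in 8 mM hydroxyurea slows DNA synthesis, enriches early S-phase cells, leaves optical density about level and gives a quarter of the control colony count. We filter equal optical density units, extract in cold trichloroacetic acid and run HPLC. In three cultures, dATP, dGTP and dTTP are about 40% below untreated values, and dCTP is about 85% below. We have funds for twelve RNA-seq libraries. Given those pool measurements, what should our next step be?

Slower DNA synthesis, early S-phase accumulation and smaller pools would all fit reductase inhibition. However, hydroxyurea classically quenches the tyrosyl radical of a class I enzyme, which a B12-dependent reductase lacks. DNA damage could also slow replication, so the starvation reading rests on why fewer nucleotides reached the detector.

The drug first spends six hours in acid at 76°C, where some probably decomposes into reactive products, including hydroxylamine. Hydroxylamine attacks cytosine, so dCTP could become a derivative that elutes elsewhere, either inside the cells or after carryover into the extract. Cold extraction should slow that reaction, but the unusually large dCTP loss makes it relevant. Uracil shortage seems less likely, because both groups receive the same medium and the arrested cells should consume less.

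Next, the nucleotides have to stay inside the cells until filtration. Colony counts are a quarter of control, and although cells that cannot form colonies may be intact, any with failed membranes would acidify and leak while still scattering light. Their nucleotides would be degraded or pass into the filtrate. If about 40% of the harvested optical density came from such cells, three of the four results would be explained without any starvation in the remainder.

The retained material then goes through acid extraction and HPLC. Ordinary hydrolysis, incomplete recovery and column losses should affect both groups similarly, so I set those aside. Three cultures make chance unlikely, but leakage or chemical conversion would repeat in every one.

Ribonucleotides travel the same route and can separate these readings. A specific block in dNTP supply should leave them roughly intact. Leakage or energy collapse should lower ATP, GTP and UTP as well, while cytosine modification should remove CTP along with dCTP.

I would hold the twelve libraries and repeat the harvest once, measuring the four ribonucleoside triphosphates alongside the dNTPs, with a dCTP spike added to parallel filters at extraction to check recovery. Only a selective dNTP loss with good recovery would qualify this condition for sequencing. I am confident that the present numbers do not establish precursor starvation, and I think general injury is somewhat the likelier explanation.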